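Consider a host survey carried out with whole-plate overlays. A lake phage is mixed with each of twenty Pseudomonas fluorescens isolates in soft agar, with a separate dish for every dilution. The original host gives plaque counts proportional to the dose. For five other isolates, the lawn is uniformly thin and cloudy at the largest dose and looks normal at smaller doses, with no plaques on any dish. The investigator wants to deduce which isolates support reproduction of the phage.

Suppose each phage leaves R infectious successors per cycle. After n cycles, P = P₀Rⁿ. Multiplication requires only R > 1, whereas plaques also require sufficient spread before the lawn matures. Heavy doses can thin lawns even when R = 0. These five isolates therefore remain unclassified.

Since log10(P/P₀) = n log10(R), measuring titre change reveals multiplication directly. Inoculate growing broth cultures at 0.1 phage per cell, and titrate supernatants on the original host at zero and 24 hours. An independently repeated rise, exceeding measurement error and any cell-free control change, identifies a host.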